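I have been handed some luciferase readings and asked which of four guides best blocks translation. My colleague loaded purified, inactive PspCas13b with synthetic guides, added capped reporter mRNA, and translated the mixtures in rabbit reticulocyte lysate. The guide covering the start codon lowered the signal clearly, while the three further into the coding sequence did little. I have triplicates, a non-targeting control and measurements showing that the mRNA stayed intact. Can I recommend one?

A hasty verdict would blame the three weak guides on nuclear retention and dismiss a sound ranking. That problem arises in cells, where U6-transcribed guides stay mostly nuclear while translation happens in the cytoplasm, and a U1 cassette helps by getting them exported. Here, synthetic guides were loaded directly onto the protein in a tube, with no nucleus to hold them. I will divide each signal by the non-targeting mean, check agreement among replicates, and recommend the start-codon guide. Its lower output from intact mRNA supports a translation block in this lysate.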